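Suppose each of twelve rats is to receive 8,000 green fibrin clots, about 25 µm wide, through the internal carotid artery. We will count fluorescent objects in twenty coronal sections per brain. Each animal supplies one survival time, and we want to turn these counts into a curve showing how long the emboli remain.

The expected count is C(t) = N × d × s × f(t), multiplying dose, delivered fraction, sampled fraction and surviving fraction. Despite lasting days in mice, small clots can disappear from rat vessels and parenchyma within 24 hours. Late counts then cannot trace the curve, and zero could also mean failed delivery.

Co-inject a small, fixed number M of red polystyrene beads. They persist, so B = M × d × s. Assuming similar delivery, division cancels d and s:

f(t) = [C(t)/B(t)] / [C(0)/B(0)].

Fragmentation can inflate this estimate. Because timing evidence is sparse, pilot 0, 1, 3, 6 and 24 hours.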